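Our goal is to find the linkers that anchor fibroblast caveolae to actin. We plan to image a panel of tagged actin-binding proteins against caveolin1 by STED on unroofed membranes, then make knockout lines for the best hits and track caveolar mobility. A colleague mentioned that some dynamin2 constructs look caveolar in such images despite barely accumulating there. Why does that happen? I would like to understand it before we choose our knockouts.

The cause hasn't been established. Caveolae are said to lie often beside clathrin structures, whose signal might be miscounted, but coincidence with an abundant protein or a little real binding would also fit. What is certain is that an overexpressed dynamin2 mutant found mainly at clathrin sites can rival caveolar EHBP1, at about a fifth of fibroblast caveolae. Ranking by overlap could therefore send you after the wrong genes.

Give each linker its own baseline. Image it with both caveolin1 and clathrin, and score a few hundred caveolae one by one over several cells, choosing those remote from clathrin. You could start with a 150 nm gap between edges. Compare them with equally remote, equally sized patches lacking caveolae.

Log linkers without a clear excess as having no detectable association away from clathrin, with their overlap near it still open. For the rest, stain the native protein and match STED to platinum replica electron microscopy. Spend your knockout effort on those that appear at structurally identified caveolae.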